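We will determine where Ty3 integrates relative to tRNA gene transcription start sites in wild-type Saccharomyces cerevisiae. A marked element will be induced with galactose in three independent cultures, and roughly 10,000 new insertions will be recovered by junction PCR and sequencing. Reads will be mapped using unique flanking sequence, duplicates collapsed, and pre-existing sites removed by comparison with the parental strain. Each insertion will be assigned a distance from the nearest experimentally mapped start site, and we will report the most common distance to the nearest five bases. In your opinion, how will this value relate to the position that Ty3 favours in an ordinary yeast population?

The value should match the position that Ty3 favours in an ordinary population. Expect a sharp peak essentially at the transcription start site, with the gene-proximal junction within a base or two of it, giving a most common distance of zero to the nearest five bases.

Ty3 is directed to its targets by the RNA polymerase III initiation machinery. Its integration complex recognises TFIIIB, which is bound at a fixed distance upstream of the start site, and this geometry determines where strand transfer occurs. The same arrangement is present at tRNA genes throughout the genome.

The natural question is whether a marked, galactose-induced element behaves like a native one. Induction greatly increases the frequency of transposition, but the element uses the same integrase and the same host factors. To move the most common distance, overexpression would have to saturate the normal targets or create a more popular alternative position. Yeast has roughly 275 tRNA genes, and even an induced cell usually acquires at most a few insertions, so saturation is implausible. Growth on galactose might alter which tRNA genes are hit most often, but it would not reposition TFIIIB relative to their start sites.

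Recovery biases are similarly too weak to matter. Junction PCR and unique mapping will favour some loci over others, but insertions at those loci share the same offset. Collapsing duplicates limits the influence of expanded clones, and the parental comparison removes old insertions. With roughly 10,000 events from three cultures, the peak will be well defined.

Because integration duplicates five bases of target DNA, the gene-distal junction will map about five bases further upstream, so state which junction you measure from. The design should give a reliable estimate of Ty3's natural preference.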